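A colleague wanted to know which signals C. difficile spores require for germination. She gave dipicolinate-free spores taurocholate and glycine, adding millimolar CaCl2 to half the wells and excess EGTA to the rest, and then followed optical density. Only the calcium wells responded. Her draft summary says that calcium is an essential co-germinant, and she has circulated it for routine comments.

The conclusion does not follow, because excess EGTA also removes the low-micromolar calcium that germination seems to need, probably as a cofactor. Repeat the negative condition in untreated buffer without added calcium. Germination there would show that the co-germinant signal is dispensable.

Treat chelation as a second experiment. Find the lowest blocking dose within 0–50 µM EGTA, then compare no addition, that dose, equimolar CaCl2, and both. If calcium restores some germination but has no effect alone, the data support a distinct trace requirement, although its mechanism remains unproven.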